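Living things respond to the tools used to measure them, so even a control group may have been treated.

Brain researchers watch neurons fire by making them produce a calcium-sensitive protein. In one region of the mouse hippocampus, large amounts of a slow version make the cells more excitable. Seizures can come and go between routine checks.

Fly researchers trace neurons using genetic labeling lines. A line can apparently shorten the branches it marks, possibly by harming the cells, so that beautiful images understate their reach. In both fields, good signals can conceal altered subjects.

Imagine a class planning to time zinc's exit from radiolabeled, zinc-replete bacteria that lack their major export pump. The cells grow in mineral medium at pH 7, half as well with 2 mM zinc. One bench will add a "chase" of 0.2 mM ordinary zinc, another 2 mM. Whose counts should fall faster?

Both benches rely on an additive that cells absorb, and more of an active additive can mean more disturbance. The chase is their indicator or labeling line. Analogy cannot supply the direction, but limited evidence favors the weaker chase: the stronger can cut tracer efflux by around 40%, probably by inhibiting cells or diluting their label. Students might wrongly infer that less zinc is leaving overall.

A chase doses the bacteria with metal. The class should start at a tenth of the half-inhibitory level, here 0.2 mM, and have total cellular zinc measured before and after both chases. Soaring zinc with slower label loss means that the dose should come down.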